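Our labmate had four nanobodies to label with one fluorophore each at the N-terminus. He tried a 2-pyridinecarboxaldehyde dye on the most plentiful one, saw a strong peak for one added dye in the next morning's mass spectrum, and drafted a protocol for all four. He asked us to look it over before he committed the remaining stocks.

Most people would start with that reagent, and reasonably so, but one nanobody cannot vouch for the others. Attachment site and durability vary with each pairing, and one added mass does not prove terminal attachment. These aldehydes can leave lasting adducts outside both the terminus and lysines, at a frequency nobody yet knows. He should try several reagents on aliquots of all four, comparing spectra before and after dialysis. Where double labeling persists, he should map the single label by tandem mass spectrometry or switch reagents. Each nanobody gets whichever retains the most correctly placed dye at use.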